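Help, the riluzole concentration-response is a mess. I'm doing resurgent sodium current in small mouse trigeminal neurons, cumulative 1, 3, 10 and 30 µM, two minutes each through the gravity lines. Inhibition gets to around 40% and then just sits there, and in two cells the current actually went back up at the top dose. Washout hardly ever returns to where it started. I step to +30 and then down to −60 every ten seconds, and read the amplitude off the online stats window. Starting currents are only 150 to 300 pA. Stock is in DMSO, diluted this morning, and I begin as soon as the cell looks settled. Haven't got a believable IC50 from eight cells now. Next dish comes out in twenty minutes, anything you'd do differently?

For the next dish, give each cell one concentration and finish with TTX. My best bet is that the online reading includes leak, tail or TTX-resistant current, which at 150 to 300 pA could easily create your plateau. Next likeliest is drift in the current or seal, which would explain the rebound and some of the poor recovery. Slow delivery comes third, as riluzole is lipophilic and lingers in tubing and cells.

- Before the dish comes out, make 10 µM riluzole, 1 µM TTX and control solution with matched DMSO, at 0.1% or less. Prime the lines and check that they flow equally, especially the one that carried 30 µM.
- Wait at least five minutes after break-in, then require two minutes of baseline stable within about 10%. Keep the holding potential and ten-second interval fixed, because block depends strongly on inactivation.
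- Apply riluzole until the response levels off, allowing three to five minutes, then go straight to TTX. Skip washout, and use a fresh coverslip for each cell.
- Save every sweep, average the last five or six per condition, and subtract the TTX trace. Measure a short window around the resurgent peak, clear of the tail, since peak picking turns noise into current.
- Drop cells whose access changes by more than 20% or whose holding current jumps, and run one cell with vehicle alone on the same timing.

If you have five minutes now, overlay the raw traces from the two cells that rebounded. A shifted baseline points to leak, while a larger hump suggests run-up, improved access or failed delivery. In the new cells, current remaining in TTX reveals your floor, and a slow hump there may be Nav1.8 resurgent current, which needs separate analysis. If it grows at −60 mV and doesn't decay even over a 1 s step, it may be Nav1.9 window current, so don't count it as resurgent.

Build the curve across days with about five cells per concentration, corrected for vehicle drift. If the subtracted currents are too small, try repolarising to −40 mV, which is usually nearer the peak. Should the plateau survive all this, report it as partial inhibition.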